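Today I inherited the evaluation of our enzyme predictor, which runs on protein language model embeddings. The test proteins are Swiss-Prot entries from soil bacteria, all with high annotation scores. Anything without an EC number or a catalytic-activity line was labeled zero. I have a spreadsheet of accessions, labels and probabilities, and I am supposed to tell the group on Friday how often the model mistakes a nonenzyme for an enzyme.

What does zero establish? It only tells me that two fields are empty. Catalysis could be recorded elsewhere, so simply counting flagged zeros could penalize correct answers.

I'll cover the probabilities and sort all the zeros by their current names, families, Gene Ontology terms and cautions, watching for inactive enzyme relatives. I need four bins: explicitly catalytic, probably catalytic, supported as noncatalytic, and unresolved. Then I'll compare average scores and flag rates. If the catalytic bins run high, labels probably contribute. On Friday I'll show the overall rate beside the noncatalytic bin's rate, with and without unresolved entries.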